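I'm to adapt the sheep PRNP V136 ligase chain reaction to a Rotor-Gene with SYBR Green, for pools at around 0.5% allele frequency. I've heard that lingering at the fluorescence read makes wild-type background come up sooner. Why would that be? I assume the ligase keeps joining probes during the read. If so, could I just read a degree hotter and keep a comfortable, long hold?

The effect itself is solid for EvaGreen and Taq ligase on the Mx3005P. Spending 40 seconds at 75°C instead of 30 moves background about two cycles earlier and makes both limits about threefold worse, with no change in efficiency.

My explanation, though, is only one candidate. Ligase might join probes that briefly pair with wild-type template or with one another, even above their predicted Tms. Or the extra time might help false products from the ligation step to amplify or register. I therefore can't count on extra heat to cancel a long hold, whereas cutting the time helps in both cases.

The effect isn't established for my dye and cycler, but the precaution is nearly free. I'll get my own limits from 10^((m − k × s − a)/b), where a and b are the intercept and slope of Ct against log10(frequency), m and s are the mean and standard deviation of about 25 wild-type Cts, and k is 3 for detection or 10 for quantification. All those runs will use the shortest hold the Rotor-Gene handles reliably.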